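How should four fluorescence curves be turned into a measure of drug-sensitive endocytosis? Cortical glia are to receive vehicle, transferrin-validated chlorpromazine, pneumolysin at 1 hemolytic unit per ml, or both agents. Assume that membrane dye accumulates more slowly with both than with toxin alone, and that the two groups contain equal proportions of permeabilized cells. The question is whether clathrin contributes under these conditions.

Use the ordinary ratio comparison. Chlorpromazine adds injury and stops inhibiting at higher pneumolysin doses, but here the dose is low and damage is unchanged.

Fluorescence depends on initial staining, basal uptake and toxin stimulation. Dividing by the starting value removes the first, giving N = F/F₀. Dividing by the toxin-free control accounts for the second, leaving A = N(toxin)/N(vehicle) and B = N(both)/N(drug). The difference A − B therefore reflects drug-sensitive stimulation. With B below A, take the result as evidence that clathrin contributes at this dose.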